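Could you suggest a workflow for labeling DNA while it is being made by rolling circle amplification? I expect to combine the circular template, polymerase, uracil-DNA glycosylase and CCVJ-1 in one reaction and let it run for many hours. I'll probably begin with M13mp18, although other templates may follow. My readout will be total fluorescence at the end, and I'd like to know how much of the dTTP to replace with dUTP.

The brightness ranking of dUTP fractions reverses over time in this reaction. With M13mp18, higher fractions are ahead for roughly 100 minutes, while those below 2% are ahead in extended runs. Both maximizing dUTP and trusting a quick pilot would therefore cost you final signal.

Begin with the conditions where this is known to hold: M13mp18 in solution at 37 °C, 1 mM combined dUTP and dTTP, 50 µM CCVJ-1 and 20 U/mL glycosylase. For your long incubation, 1% dUTP is a suitable choice. Save higher fractions for readouts earlier than about 100 minutes.

Small circles, reactions in cells, and different dye or enzyme conditions may or may not behave alike, so work through the following whenever you change the setup.

First, decide when you will stop the real reaction. The comparison has to last that long, and this matters more than any other detail.

Second, assemble four otherwise identical reactions at 0, 1, 10 and 100% dUTP. Reduce dTTP as you raise dUTP so that their sum stays fixed.

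Third, divide the dye concentration by that sum to find the largest fraction the dye could cover if the pool were used up. With 50 µM dye and 1 mM nucleotide, it is 5%. Beyond that, abasic sites could outnumber dye molecules and possibly weaken the DNA, though this is only a candidate explanation for the reversal.

Fourth, monitor fluorescence from the start to your chosen stopping time. Count labeling as successful where the curve rises plainly above the reaction lacking dUTP.

Finally, compare the order of the curves at 60 minutes with their order at the finish. Where the same fraction leads at both times, keep it. Where the lead changes hands, adopt the fraction that finishes brightest and stop using brief pilots for that setup.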